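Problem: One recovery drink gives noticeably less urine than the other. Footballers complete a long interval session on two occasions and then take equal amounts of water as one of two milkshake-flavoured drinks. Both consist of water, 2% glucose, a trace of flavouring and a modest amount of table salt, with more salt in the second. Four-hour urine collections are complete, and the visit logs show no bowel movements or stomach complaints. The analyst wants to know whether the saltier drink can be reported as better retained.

Use the ordinary urine-based calculation and report the paired difference. For each visit, calculate retention = (water consumed − urine)/water consumed, taking the drink's water as its mass minus its solids. Subtract each player's lower-salt value from their higher-salt value, then give the mean difference, its confidence interval and the individual points.

This formula becomes misleading when a drink leaves unabsorbed carbohydrate in the bowel, as concentrated milk drinks can after hard exercise. Water then escapes in stool while being counted as retained, and stools must be weighed for each drink.

Here, both recipes contain the same low concentration of readily absorbed glucose and no lactose. Neither supplies the load that causes that problem, the logs agree, and water intake is matched. There is no reason to apply a stool correction or repeat the sessions with breath testing.

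Lower urine output is an expected effect of extra sodium, which helps the body hold ingested water. If the interval supports a difference, conclude that the saltier drink was better retained over the four hours observed.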